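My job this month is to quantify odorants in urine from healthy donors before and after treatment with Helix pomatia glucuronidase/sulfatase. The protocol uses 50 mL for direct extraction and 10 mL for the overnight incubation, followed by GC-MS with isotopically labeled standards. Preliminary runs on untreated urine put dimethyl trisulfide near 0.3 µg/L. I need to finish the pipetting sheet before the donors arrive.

The untreated entry is easy, since 0.3 ng/mL × 50 mL gives 15 ng. For the smaller aliquot I am tempted to write 3 ng, because dimethyl trisulfide has nowhere to carry a glucuronide. But this treatment typically lifts it about fifteenfold regardless. My analyte-to-standard ratio would be near 15:1 on a curve running from 1:5 to 5:1.

The right entry is therefore 0.3 × 10 × 15, or about 45 ng, pipetted once incubation ends. I will fill in the other rows from their empirical increases too, allowing roughly ten for methional and thirty for β-damascenone. That means keeping two separate bottles of mixed standards.

I cannot treat these numbers as constants, since the supporting data are sparse and donors differ enormously. A pilot on several unpooled urines will show which entries need shifting toward 1:1, and I will leave time for repeats. Nobody has pinned down where the extra trisulfide comes from, so my results column will read "released or formed by treatment."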